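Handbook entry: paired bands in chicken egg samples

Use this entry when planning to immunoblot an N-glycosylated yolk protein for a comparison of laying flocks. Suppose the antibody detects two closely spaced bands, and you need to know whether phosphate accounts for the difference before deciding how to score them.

Band positions reflect glycans and phosphate together. In human cell overexpression, a doublet can resist phosphatase and PNGase F separately yet merge with both, so consider negative single digests inconclusive in yolk, where this is untested.

1. Prepare untreated, phosphatase, PNGase F and double-digest aliquots, since single treatments can miss a merger.
2. Match denaturation and buffers for comparability, and deglycosylate first.
3. Blot side by side to reveal merging that requires both enzymes.
4. Repeat any such digest with orthovanadate to inhibit the phosphatase. Expect two bands, and then score them as probable phosphorylation variants.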